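Seeing cells release the cargo transferrin normally, one might declare their recycling system intact. Yet in fibroblasts expressing a fluorescent probe for the lipid PI3P, the probe ties up its target and scatters the central recycling compartment. The cargo apparently leaves by a shorter route.

Similarly, chilled Arabidopsis plants in bright light may seem injured by cold when the flashes used to measure photosynthesis are partly responsible. Limited evidence suggests that flashing more often than hourly inhibits them, possibly by overloading electron carriers. Both specimens are being described in a state that the observer helped to create.

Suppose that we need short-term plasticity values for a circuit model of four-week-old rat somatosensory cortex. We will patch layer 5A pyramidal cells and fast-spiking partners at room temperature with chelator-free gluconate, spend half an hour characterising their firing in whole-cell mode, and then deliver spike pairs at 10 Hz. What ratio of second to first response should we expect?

The instrument will have been acting on the specimen long before the reading, and such exposure can shift function in a preparation that looks healthy. Pipette solution corresponds to the lipid probe, and time since break-in to the accumulating flashes. Normal firing is no more reassuring than normal cargo release.

The direction has to be learned from this synapse, since its layer 2/3 counterpart stays stable. In layer 5A, presynaptic dialysis apparently raises release probability, even without chelator. First responses nearly double over 20–30 minutes, and failures decline. Expect a ratio slightly below one, where early recording gives about 1.1. The model would lose its facilitation.

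Deliver pairs every 7–10 seconds from the outset, and report early and plateau values separately. Confirm the drifting partner by replacing each cell in turn. Give the model the first ten minutes after pyramidal break-in, which probably better represent the intact synapse.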